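Trypsin digestion is meant to cut proteins into pieces that a mass spectrometer can identify. When the proteins are clumped on silica beads, a night at room temperature reveals fewer than a brief, hot digestion with heat-stable enzyme. Possibly the clumps stay closed to trypsin without heat.

Microscopists meet something similar when staining biofilms from water pipes. Clusters may glow only at their edges, probably because dye penetrates poorly, so measured volume levels off while cells keep multiplying. In each case, an apparent limit in the sample may be a limit on the reagent's reach.

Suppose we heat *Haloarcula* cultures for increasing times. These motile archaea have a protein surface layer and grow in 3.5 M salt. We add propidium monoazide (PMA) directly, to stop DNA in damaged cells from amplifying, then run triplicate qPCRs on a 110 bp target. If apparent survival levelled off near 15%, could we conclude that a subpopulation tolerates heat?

Notice that a cell scores as dead only if something gets inside it. Wherever entry is restricted, the response stops short of completion. PMA corresponds to the trypsin or the stain, and the surface layer may shelter DNA as a clump shelters its interior. Our tolerant subpopulation could consist entirely of dead cells.

For *Haloarcula* that is a suspicion. In its relative *Halobacterium salinarum*, the layer apparently does hinder entry, and there are two further difficulties that our analogies would not predict: salt weakens PMA, and short targets escape suppression.

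So withhold the conclusion and try what works in that relative. Transfer cells to 2 M NaCl and 25 mM KCl, supported by 15% sucrose. Disaggregate the layer with 5 mM EDTA for ten minutes before PMA, and amplify about 580 bp. Killed *Halobacterium* then shifts over ten cycles, but only six without EDTA and three with a short target. Repeat your heating series once killed *Haloarcula* shifts at least ten cycles and live cells scarcely move.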